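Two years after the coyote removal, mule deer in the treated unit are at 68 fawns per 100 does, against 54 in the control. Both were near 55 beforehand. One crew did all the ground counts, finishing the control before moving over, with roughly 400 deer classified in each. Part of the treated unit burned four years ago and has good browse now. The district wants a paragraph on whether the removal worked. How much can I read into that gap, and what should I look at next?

The gap is suggestive, but it doesn't show that the removal worked. Assuming about 200 does per unit, the 95% interval on that difference of 14 is roughly 20 either way, and wider once you allow for grouping. With one unit per treatment, you also can't separate removal from other differences.

The burn is the main rival, since improving browse can raise fawn production and survival over the same years. Survey order matters too, because fawn visibility and grouping change through the season. Counting the treated unit later isn't necessarily conservative: if does with fawns become easier to find through autumn, the ratio could rise even while fawns die.

First split the treated unit's groups by distance from the burn. An advantage far from it fits removal, while one concentrated nearby favors forage. Then plot ratios against survey date within each unit, and check whether coyote sign actually stayed down through fawning. Next season, alternate days between units. A firm answer would take more treated and control units, ideally with collared fawns.

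For the district, I'd write: "Two years after coyote removal, we counted 68 fawns per 100 does in the treated unit and 54 in the control, compared with about 55 in both beforehand. This is consistent with a benefit, but the difference is within sampling error and could also reflect post-fire browse or survey timing. We recommend concurrent surveys before expanding the program."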